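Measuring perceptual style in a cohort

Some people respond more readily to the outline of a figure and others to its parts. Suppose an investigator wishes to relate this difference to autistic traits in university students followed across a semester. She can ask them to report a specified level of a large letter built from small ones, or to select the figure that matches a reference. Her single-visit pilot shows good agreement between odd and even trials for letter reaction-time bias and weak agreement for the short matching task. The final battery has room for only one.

Choosing the more internally consistent task would probably leave her with the less repeatable score. Repeatability depends also on stability, the correlation between error-free scores on different occasions:

retest r ≈ stability × √(reliability₁ × reliability₂).

Each reliability equals 2h/(1+h), where h is that visit's odd-even correlation.

Stability varies enough between tasks to overturn their order. When the level is specified, it is only about 0.3-0.5, probably because transient states color the whole visit. A longer test merely measures that visit more precisely. When people match figures without direction, their bias appears much more enduring, whether expressed in choices or in speed. Moreover, halving a 32-trial task leaves at most eight responses per median. A weak correlation from such halves in a modest sample is too imprecise to bound retest, corrected or not.

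The investigator should therefore start from design, anticipating retest of 0.3-0.4 for letters and, more cautiously, 0.6-0.7 for matching, which becomes her first choice.

She should shuffle together about 32 trials allowing either a global or a local match and 32 having one right answer. Preference is the average of choices coded +1 for global and −1 for local. Speed bias is the local median minus the global median on correct one-answer trials. Accuracy differences and free-choice speeds are too unreliable at this length. In the letter data, she should examine each level under each congruence condition, because accuracy below 0.6 can expose reports of the wrong level.

She then pilots two visits, bootstraps participants for both correlations, and solves for stability. Strong internal agreement with weak retest suggests states. Retest that reaches or passes weak internal agreement suggests a trait needing more trials.

Lastly, she checks convergence within a visit. Matching speed bias tends to follow preference closely and letter bias scarcely at all, so the tasks are not interchangeable.

Her pilot matters because little is known about matching speed beyond designs with brief references and interleaved choices, and the reason for the contrast remains unknown.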